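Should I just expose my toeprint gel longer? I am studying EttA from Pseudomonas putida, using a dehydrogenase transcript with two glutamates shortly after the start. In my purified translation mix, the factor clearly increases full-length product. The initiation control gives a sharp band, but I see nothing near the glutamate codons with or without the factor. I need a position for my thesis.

Longer exposure helps only if ribosomes are there to detect. At early acidic residues they may instead come off the transcript, so even a real rescue site can look blank.

Try catching them with an EQ2 mutant, made by swapping both catalytic Walker B glutamates of your EttA for glutamines. It should bind a vacant E site and remain stuck. Repress it until induction, because it can halt your expression culture.

Set up a two-by-three grid: your transcript and a glutamine-substituted control, each with buffer, wild-type factor or EQ2. Begin at 5 µM protein, and include initiation markers, no-ribosome lanes and ladders. Don't be put off by an EQ2 band at the start codon, since enough ribosomes can still get past. Titrate down if nothing else shows.

The decisive comparison is between the two EQ2 lanes. An internal band that requires the glutamates suggests capture at the motif, with the P site about 15–16 nucleotides upstream. That would not prove drop-off, and you should validate the approach for your homologue by testing single substitutions in a reporter.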